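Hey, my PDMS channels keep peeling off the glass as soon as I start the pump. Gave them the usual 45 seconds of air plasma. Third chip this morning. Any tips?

My best bet is dirty or overtreated surfaces, or too little time for the bond to develop. Clean the glass with detergent, water and isopropanol, dry it thoroughly, and lift dust off the PDMS with tape. Join them within a minute of plasma treatment, press lightly without repositioning, and bake at 80 °C for 20 to 30 minutes.

With three failures in one morning, check the plasma cleaner too. Water should spread flat on a freshly treated PDMS offcut. If it beads, check the door seal, pressure and power, and run the chamber empty for five to ten minutes. Before using another chip, bond offcuts at 20, 45 and 60 seconds, bake, and pull. A good bond tears the PDMS. If none hold, try fresh slides and another PDMS batch, since poor curing or silane from the mould can prevent bonding.

If the offcuts hold, suspect excess pressure. Check for a blocked outlet, a pin pushed against the glass or a wrong syringe diameter setting, then start at about 1 µL/min. Tape the tubing down so it can't lever the chip up.

To get data today, clamp the chip gently and withdraw from the outlet, since suction holds the PDMS against the glass.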